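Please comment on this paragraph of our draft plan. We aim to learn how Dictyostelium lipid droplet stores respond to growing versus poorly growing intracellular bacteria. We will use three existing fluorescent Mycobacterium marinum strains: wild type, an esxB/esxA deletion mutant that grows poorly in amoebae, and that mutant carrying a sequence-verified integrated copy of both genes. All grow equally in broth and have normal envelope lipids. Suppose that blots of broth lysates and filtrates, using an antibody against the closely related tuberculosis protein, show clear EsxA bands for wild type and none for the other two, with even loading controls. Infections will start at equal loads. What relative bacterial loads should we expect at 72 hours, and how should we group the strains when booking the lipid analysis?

Taken at face value, the blots suggest that complementation failed, so wild type should grow and the other two should form a poorly growing pair. That grouping assumes that EsxA undetectable in broth means too little EsxA to function inside an amoeba, which has not been measured.

The antibody evidently recognizes the M. marinum protein, and loading is even, so neither explains the missing band. A secretion block alone fits poorly because the lysate is also blank. Sequence verification argues against damaged genes, while equal broth growth and normal envelope lipids remove the usual reasons for unrelated attenuation. Low expression from the integrated copy is the simplest remaining explanation.

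Low could mean effectively zero, and the blank lysate gives that possibility real weight. But an antibody raised against another species' protein has an unknown detection limit here, and a clear wild-type band is compatible with missing a tenth as much. From general knowledge of this system, EsxA is abundant, and its levels in broth are an imperfect guide to ESX-1 function in cells. A small supply, acting within a tight vacuole, could support enough membrane damage to permit growth. Both partner genes have been restored, and their expression might also change after uptake.

Failure therefore requires an intact construct to fall below the biological threshold, whereas rescue only requires that threshold to lie below the blot's. I lean towards rescue, with modest confidence and less certainty about its extent. At 72 hours I would expect wild type to be high, the deletion mutant low, and the complemented strain clearly above the mutant, possibly close to wild type. Pooling the two blot-negative strains could then blur the very lipid contrast you want.

Book the lipid analysis as three separate groups, provisionally placing the complemented strain on the growing side. Use the existing fluorescence to measure intracellular load in those same infections, relative to each strain's starting signal, and let that growth determine the final labels.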